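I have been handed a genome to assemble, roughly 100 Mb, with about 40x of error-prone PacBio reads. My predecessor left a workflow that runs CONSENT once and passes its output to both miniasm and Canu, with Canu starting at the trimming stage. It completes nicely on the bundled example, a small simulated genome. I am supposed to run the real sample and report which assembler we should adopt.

What does that example actually tell me? It mostly shows that the software runs. Small genomes can hide a mismatch between corrector and assembler, and simulations can flatter Canu. At my scale, letting CONSENT stand in for Canu's correction could cost tenfold or more in NGA50 and about a third of the sequence, while miniasm looks fine. I would blame the assembler for what I fed it.

So my first edit is to send Canu the untouched reads and let it perform every stage.

I cannot assume that miniasm benefits from correction either, since that sometimes breaks up its contigs. I will keep the existing miniasm branch and add one that assembles raw reads and then polishes. Without polishing, the read errors would stay in the contigs.

For each branch I need base accuracy, total length, length in contigs over 50 kb and, if I have a reference, NGA50 and misassemblies. The evidence behind my worry is narrow, and even full Canu may lose, so these measurements on the real sample will determine my recommendation.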